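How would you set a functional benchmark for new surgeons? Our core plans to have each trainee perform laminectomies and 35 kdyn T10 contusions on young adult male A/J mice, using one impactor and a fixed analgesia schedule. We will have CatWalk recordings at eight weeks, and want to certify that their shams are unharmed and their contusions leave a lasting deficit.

You would be crediting whatever the test finds to the operator, which works only if the starting material is clear of it. Long-kept stocks can carry the very sign that a procedure is supposed to introduce. Bacillus subtilis WB800 has old vector DNA in its genome, so a PCR meant to certify plasmid uptake can pass cells that took up nothing.

Your mice arrive with what looks like evidence of cord damage. Without injury, A/J mice have abnormal print position and a regularity index of about 50%. Against a textbook norm of 95–100%, a careful trainee would seem to have harmed every sham. Mild contusion then changes those measures little, probably because they are already poor, so the same trainee would also seem unable to produce an injury.

Build an A/J benchmark on paw support, where this strain's persistent deficit appears. Use girdle support first, calculated as 100 × time on only the forepaw pair or only the hindpaw pair / total time analyzed, and four-paw support second. Values need local confirmation, so have an experienced surgeon supply concurrent sham and injured A/J reference groups. Average at least three uninterrupted crossings per mouse, account for speed, and compare each trainee's groups with those references, checking Basso scores before signing anyone off.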